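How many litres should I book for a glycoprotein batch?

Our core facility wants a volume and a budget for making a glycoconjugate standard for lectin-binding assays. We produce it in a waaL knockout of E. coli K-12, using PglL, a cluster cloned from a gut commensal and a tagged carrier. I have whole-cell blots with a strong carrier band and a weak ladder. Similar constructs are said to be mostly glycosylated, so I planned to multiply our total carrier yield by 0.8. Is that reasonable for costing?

No. Conversion does not carry over between hosts, even with the same enzyme and carrier, and your weak ladder suggests that 0.8 would leave you far short. You may also be costing the wrong strain. K-12 lacks O-antigen because wbbL is disrupted, but the rest of that cluster remains after a waaL knockout and can suppress foreign glycosylation. Where it does, removing the responsible block can cut the required volume roughly tenfold.

I would work in this order.

1. Look up which native O-antigen genes your strain retains, then measure its conversion. On an unsaturated anti-tag blot, calculate G/(G+U), with G the background-corrected signal of the full ladder and U that of the unmodified band. Validate the ladder using glycan-specific serum and a culture without PglL. If conversion proves high, as it can in waaL-only hosts, skip to step 5.

2. Make sure the glycan is being built, for instance by immunostaining a ligase-positive strain carrying your cluster. This establishes synthesis, though transfer could still be poor.

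3. If conversion is low, use Lambda Red to delete wbbH through wbbL, then excise the marker. Retain the genes needed for initiation and precursors, such as wecA. The deletion could backfire if your cluster depends on one of the lost enzymes.

4. Run the old and new hosts together with identical plasmids. Start with 1 mM IPTG at an OD600 of 0.6-0.8, followed by 10-12 hours at 30 °C, and quantify as before.

5. Purify a pilot batch from each candidate and measure conjugate sugar per litre. A better fraction alone might only reflect lower carrier expression.

6. Divide the sugar you need by the chosen host's pilot yield, add a margin for scale-up, and size the columns from that pilot. If conversion is still poor, investigate glycan supply and expression balance before booking.

The deletion has been tested with very few glycan and carrier combinations, and neither the responsible gene nor the mechanism is known. Don't budget for the gain until you have seen it.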